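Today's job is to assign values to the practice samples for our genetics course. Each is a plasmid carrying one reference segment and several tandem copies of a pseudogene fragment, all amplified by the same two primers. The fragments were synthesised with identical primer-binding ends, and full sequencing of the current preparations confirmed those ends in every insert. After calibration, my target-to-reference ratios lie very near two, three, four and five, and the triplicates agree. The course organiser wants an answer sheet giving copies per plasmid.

Can I just round these? With DNA from unsequenced people I would be wary. A natural pseudogene copy may have acquired a change that stops a primer working, and the sample then gives a beautiful integer that is one below the truth. Matching triplicates would be no defence, because the same copy would fail in all three tubes. I would have to call the result provisional until another part of the repeat had been measured.

However, that requires a copy with an altered binding site, and these preparations have been sequenced through every insert. All the sites match, including those on the reference segment. The pseudogene origin of the fragment makes no difference when I know the actual sequence in the tube.

So I will do the routine thing. I will check that the blanks are clean and the peaks are on scale, average each set of triplicates, and round. Each plasmid has one reference segment, so the ratio is the count. The sheet will say two, three, four and five copies.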